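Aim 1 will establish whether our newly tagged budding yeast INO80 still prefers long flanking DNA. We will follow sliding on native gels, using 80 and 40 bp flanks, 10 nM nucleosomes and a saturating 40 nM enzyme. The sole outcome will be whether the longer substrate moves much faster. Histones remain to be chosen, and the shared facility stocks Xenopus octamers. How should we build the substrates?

Weaker binding to the shorter substrate is the obvious objection, but saturating enzyme answers it.

I paused longer over offering an enzyme another species' proteins. A foreign partner can depress activity, probably by favouring an inactive state, and that misleads whenever the conclusion rests on absolute speed or on seeing activation. Yeast INO80 is about 45-fold slower on Xenopus nucleosomes, and its nucleotide-driven shape change goes unseen. Work on those questions needs yeast H2A, H2B and H3.

Your outcome, however, is a comparison between flanks. Both substrates will be slowed, and cutting the flank from 80 to 40 bp costs about 100-fold with either histone source. The slowdown cannot change your answer.

Use the facility's Xenopus octamers. Assemble both substrates from one batch, keep temperature and ATP identical, sample each through its rise, and compare the fitted rate constants.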